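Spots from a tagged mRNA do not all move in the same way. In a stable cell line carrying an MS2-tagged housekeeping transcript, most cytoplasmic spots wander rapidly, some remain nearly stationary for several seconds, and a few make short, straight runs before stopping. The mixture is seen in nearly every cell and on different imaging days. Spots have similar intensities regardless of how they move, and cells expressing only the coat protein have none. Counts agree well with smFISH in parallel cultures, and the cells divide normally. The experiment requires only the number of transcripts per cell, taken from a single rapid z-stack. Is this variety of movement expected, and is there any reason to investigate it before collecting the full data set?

Yes, this variety is expected, and there is no reason to investigate it before collecting your data. Cytoplasmic mRNAs commonly diffuse, pause when anchored or associated with structures such as the ER, and occasionally make motor-driven runs along microtubules. A single transcript can switch among these behaviors.

Your controls already cover what matters for counting. Similar intensities argue against the stationary spots being aggregates, the coat-protein-only cells show that spots depend on the tagged RNA, and agreement with smFISH indicates that you are detecting about the right number.

Keep the acquisition settings that gave that agreement, since they are evidently fast enough to avoid substantial losses or double counting of moving spots. Cover the full depth of each cell, detect spots in 3D with consistent criteria, and count them all regardless of movement. If you include nuclei, score any bright transcription sites separately, because they contain several nascent transcripts. With that, go ahead and collect the full set.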